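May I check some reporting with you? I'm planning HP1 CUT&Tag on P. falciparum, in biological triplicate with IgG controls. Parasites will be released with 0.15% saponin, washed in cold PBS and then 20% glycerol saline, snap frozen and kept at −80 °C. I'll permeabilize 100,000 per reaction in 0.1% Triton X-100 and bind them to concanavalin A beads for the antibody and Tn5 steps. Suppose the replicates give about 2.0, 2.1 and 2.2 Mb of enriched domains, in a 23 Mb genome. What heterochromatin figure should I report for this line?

The first thing I'd consider is whether freezing could dislodge HP1 or damage the chromatin. To change your figure, it would have to erase whole domains or substantially move their edges, since a somewhat weaker signal would leave broad domains much the same width. Glycerol and snap freezing limit the damage, and HP1 occupies long, dense stretches of H3K9me3. Serious loss should give patchy domains with poor enrichment over IgG, whereas your total is about what is expected for the subtelomeres and internal var clusters of this parasite. I wouldn't discount it on those grounds.

The other consideration is sequence bias, because Tn5 and PCR under-recover very AT-rich DNA, and subtelomeric repeats map ambiguously. That can affect local coverage and boundaries, but broad-domain calling bridges short gaps, and much of these gene families is mappable with paired reads. I'd expect a modest shift in the total at most.

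Report about 2.1 Mb of HP1-enriched heterochromatin, or roughly 9% of the 23 Mb genome, with a replicate range of 2.0 to 2.2 Mb (8.7 to 9.6%). State the parasite stage, reference assembly, domain-calling settings and treatment of multimapping reads alongside it.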